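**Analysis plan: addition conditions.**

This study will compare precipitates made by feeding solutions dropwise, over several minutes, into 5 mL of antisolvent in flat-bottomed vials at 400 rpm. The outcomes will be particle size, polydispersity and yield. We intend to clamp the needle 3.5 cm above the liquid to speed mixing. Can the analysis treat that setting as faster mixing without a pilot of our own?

No. The five- to eightfold gain over surface feeding applies to single drops in small round-bottom flasks at 400–800 rpm, and disappears at 200 rpm. It is not established for vials or sustained feeds.

Because height can rival a doubling of speed, we will time an indicator change in our vials, making four additions each from 0 and 3.5 cm at our working flow rate. We will adopt the raised feed if its gain exceeds the scatter and size and yield stay acceptable. Failing that, we will repeat at 800 rpm, and rely on stirring if height again brings nothing.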